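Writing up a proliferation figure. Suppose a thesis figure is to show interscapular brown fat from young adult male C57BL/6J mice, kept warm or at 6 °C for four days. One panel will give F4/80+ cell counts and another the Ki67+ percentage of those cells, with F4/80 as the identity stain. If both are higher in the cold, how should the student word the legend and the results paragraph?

Most writers would start with "Macrophages expand by proliferation." Yet in this setting, new macrophages accumulate while immune proliferation transcripts lie mostly in dendritic cells, whose monocyte-derived subset expresses the F4/80 gene. One marker therefore cannot name the dividing cells. The stronger sentence requires identifying them as macrophages, for example by single-cell RNA sequencing that places Mki67 and Birc5 in macrophage clusters. With the present panels, leave out any suggestion that cycling explains macrophage expansion. In both legend and results, write "Cold increases the number and Ki67+ fraction of F4/80+ myeloid cells."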